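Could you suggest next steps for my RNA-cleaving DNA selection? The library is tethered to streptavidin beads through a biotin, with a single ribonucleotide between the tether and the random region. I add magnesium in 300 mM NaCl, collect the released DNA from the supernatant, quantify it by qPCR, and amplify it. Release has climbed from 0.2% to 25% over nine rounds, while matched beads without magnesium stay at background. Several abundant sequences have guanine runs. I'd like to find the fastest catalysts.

Your pool looks ready for greater stringency. Guanine runs and high salt can mislead when a selection recovers product by its position in a urea gel, because intact, folded strands may run as fast as cleaved ones. You select and measure by release from beads, so gel mobility earns a strand nothing. That artifact gives you no reason to change your workup or restart.

Proceed in the usual way.

1. Archive part of round nine, then shorten the magnesium incubation over the next few rounds, keeping recovery clearly above background.
2. Keep the thorough prewashes and the matched magnesium-free sample, which tracks ordinary leakage from the beads.
3. Sequence each pool and choose families that gain share as the incubation gets shorter. Include the guanine-rich ones on equal terms.
4. Measure release over time for each candidate, subtract background, and fit F(t) = A(1 − exp(−kt)), where A is the final released fraction and k is the observed rate constant.

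Take forward the candidates that combine a high rate with a substantial final yield.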